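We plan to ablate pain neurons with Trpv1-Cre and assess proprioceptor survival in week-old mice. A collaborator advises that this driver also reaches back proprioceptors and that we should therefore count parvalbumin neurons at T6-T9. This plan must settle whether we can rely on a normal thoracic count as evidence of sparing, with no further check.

We cannot. The driver does recombine in some proprioceptors that supply back muscles and contact the median motor column, which limb checks overlook. However, these may be a small share of thoracic proprioceptors, and the count's ability to detect their loss is unproven. We will use Ai14 at one week to map labeled parvalbumin neurons in thoracic and lumbar ganglia and labeled boutons in both motor columns. Our first-line comparison with littermates will then combine erector spinae endings, median column VGLUT1 boutons and T6-T9 counts. We will claim sparing only if all three, and the limb checks, support it.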